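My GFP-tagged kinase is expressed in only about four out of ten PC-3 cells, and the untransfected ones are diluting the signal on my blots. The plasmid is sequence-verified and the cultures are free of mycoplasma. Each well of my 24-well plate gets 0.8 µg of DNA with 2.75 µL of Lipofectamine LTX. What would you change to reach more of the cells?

Most people would add more plasmid, but PC-3 already takes up plenty, and the excess probably sets off innate defenses that dampen expression. Go down about tenfold instead. Run triplicates at 0.5, 0.25, 0.1 and 0.05 µg beside your current dose, leaving LTX at 2.75 µL and replacing none of the DNA with empty vector. Around 0.1 µg, a majority may turn positive. That expectation rests on a single reporter, so check your fusion's positive fraction, brightness and viability on both following days, and keep the lowest dose on the plateau.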